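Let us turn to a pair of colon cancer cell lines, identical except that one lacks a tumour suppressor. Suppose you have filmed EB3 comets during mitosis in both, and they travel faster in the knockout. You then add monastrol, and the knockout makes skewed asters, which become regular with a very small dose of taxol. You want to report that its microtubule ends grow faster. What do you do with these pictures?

Most people would first offer them as support for faster growth, and here they would be right. Trouble arises when shape alone decides direction, since losing an assembly promoter can also give skewed asters that taxol corrects. But you have measured mitotic comet speeds. So count the skewed fraction in each line, with and without taxol, put it beside those speeds, and report faster growth. Evidence about the exception is sparse and varies among laboratories, so check that shape and speed agree in your own cells, as they do here.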